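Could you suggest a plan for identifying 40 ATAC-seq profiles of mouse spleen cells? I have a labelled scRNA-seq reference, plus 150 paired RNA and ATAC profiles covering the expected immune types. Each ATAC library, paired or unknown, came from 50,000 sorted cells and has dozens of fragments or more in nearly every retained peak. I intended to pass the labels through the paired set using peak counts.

Go ahead with peaks. Summing them into gene activity scores can help when profiles come from individual cells, probably because most peaks then go undetected. Your libraries already measure nearly every peak well, so aggregation would sacrifice distal enhancers for little reduction in noise. Fit a partial least squares model from reference RNA to labels, and use it to score the paired samples. Fit a second model from their normalized peak counts to those continuous scores. Apply it to your identically normalized unknowns, and assign each its highest-scoring type.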